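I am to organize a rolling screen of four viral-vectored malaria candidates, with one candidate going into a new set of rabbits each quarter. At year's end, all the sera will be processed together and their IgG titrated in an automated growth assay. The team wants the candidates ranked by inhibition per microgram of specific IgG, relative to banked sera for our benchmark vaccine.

The customary shortcut is to score everything against one banked benchmark, but that confounds each candidate with its cohort. Rabbit cohorts given the same vectored malaria vaccine can differ two- to threefold in potency, even on reassay. Evidence is limited and the cause unresolved, but such a shift could scramble my ranking.

Each quarter's batch must therefore be randomized among candidate, benchmark and negative control. The repeated benchmark groups will also let me look for shifts here. I'll keep the banked sera for assay checks and score each candidate only against the benchmark rabbits immunized alongside it.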